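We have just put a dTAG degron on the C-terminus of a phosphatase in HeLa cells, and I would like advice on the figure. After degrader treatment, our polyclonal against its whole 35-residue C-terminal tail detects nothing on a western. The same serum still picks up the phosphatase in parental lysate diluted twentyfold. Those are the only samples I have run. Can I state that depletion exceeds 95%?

First, blot untreated tagged cells with both your serum and an antibody against a distant region, requiring a band at native mass plus tag mass. Your parental dilution demonstrates sensitivity only to native protein. Terminal fusion can abolish a tail polyclonal's binding even after denaturation, with every residue intact, although how frequently is unknown. Your blank lane therefore supports no claim yet. With whichever antibody detects the fusion, calculate 1 − (treated / untreated) from linear, loading-normalised signals, and set the detection limit by diluting untreated tagged lysate.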